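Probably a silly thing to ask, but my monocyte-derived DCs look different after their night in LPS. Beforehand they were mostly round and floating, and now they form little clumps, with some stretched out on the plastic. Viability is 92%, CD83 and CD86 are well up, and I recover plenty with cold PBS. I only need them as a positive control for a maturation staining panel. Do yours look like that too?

Yes, that is just how monocyte-derived DCs should look after a night in LPS. Maturation changes their adhesion molecules and cytoskeleton, so they cluster and put out processes, and some stretch out on the plastic. The proportion that sticks varies with the donor and the plate. With 92% viability, good recovery and CD83 and CD86 well up, you have a good positive control and no reason to change the culture.

A few things will help when you stain them:

1. Pool the floating and attached cells so that you sample the whole population. Cold PBS is fine, and 2 mM EDTA with gentle pipetting helps loosen the clumps.
2. Block Fc receptors for about ten minutes, include a viability dye and gate on singlets. Filter before acquisition if you can still see aggregates.
3. Run immature DCs from the same donor, harvested the same way. They already express CD86 and HLA-DR, so compare median fluorescence as well as percent positive.
4. Keep unstained cells from each condition, because DCs are quite autofluorescent and this can shift with maturation.

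If you have spare cells, freeze aliquots of both immature and matured DCs in 90% serum with 10% DMSO. Once you have checked that your markers survive a thaw, you won't need a week of culture for each panel run.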